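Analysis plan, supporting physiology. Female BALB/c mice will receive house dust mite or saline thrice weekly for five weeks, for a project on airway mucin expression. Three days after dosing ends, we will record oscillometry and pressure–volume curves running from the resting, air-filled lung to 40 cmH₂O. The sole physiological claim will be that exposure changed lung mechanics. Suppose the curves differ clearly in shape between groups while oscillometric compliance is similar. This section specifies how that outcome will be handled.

We will accept the shape difference as evidence of changed mechanics. Each mouse will contribute one value of the curve-shape parameter, fitted identically in both groups. We will present the group difference with its confidence interval and show oscillometric compliance alongside it.

The choice of maneuver becomes a problem when a study aims to detect the compliance deficit, or reads a negative result as an absence of change. Shortly after mite exposure, female BALB/c mice lose about a third of their compliance in full-range loops, which begin with degassed lungs. Partial loops like ours register only a slight loss, and oscillometry registers almost none. Those aims would call for a terminal full-range loop after the other recordings.

Our claim is only that mechanics changed, and it would rest on a positive finding. Partial loops do detect modest changes after five weeks of exposure, especially in shape, and similar oscillometric values do not contradict them. A more sensitive test is unnecessary for that statement.

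We will therefore keep the protocol and write that exposure altered the shape of the partial pressure–volume curve.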